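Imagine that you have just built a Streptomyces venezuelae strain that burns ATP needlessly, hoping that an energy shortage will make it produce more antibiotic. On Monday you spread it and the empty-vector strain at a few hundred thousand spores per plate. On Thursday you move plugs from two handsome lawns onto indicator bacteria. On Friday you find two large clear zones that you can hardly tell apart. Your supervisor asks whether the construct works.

You cannot say yet. Think about what life was like for the control. All those germinating spores shared one dish of food, and they probably ran short early. Starvation is a cue for antibiotic production, so your plating may have done for the control what the construct does for the engineered strain.

So next Monday, put down only about a thousand viable spores per plate, and resist adding more to get a prettier lawn. Give each plate 20 mL of R2YE with no added phosphate. Extra phosphate is no way to quiet the control, because it represses both strains. Grow them at 28 degrees, and take plugs from comparable patches at two, three and four days. Weigh dried growth from cellophane cultures too, since more mycelium can mean a bigger zone.

The evidence here is slim, and labs have had mixed outcomes, so also plate ten thousand and a hundred thousand spores and watch where your control wakes up. And before you ever answer no, compare extracts by LC-MS. Zones that look alike can hide very different amounts of a compound.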